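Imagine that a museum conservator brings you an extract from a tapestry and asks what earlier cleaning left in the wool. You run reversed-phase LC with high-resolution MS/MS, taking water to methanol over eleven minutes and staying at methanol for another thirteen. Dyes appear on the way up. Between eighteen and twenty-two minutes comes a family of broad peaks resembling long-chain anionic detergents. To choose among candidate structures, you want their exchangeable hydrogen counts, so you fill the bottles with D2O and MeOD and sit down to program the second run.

Now, where will those detergents appear? You will be tempted to say eighteen to twenty-two minutes. But a surfactant with a polar head and a long apolar tail, normally eluting in the methanol hold, can turn up as much as about ten minutes early in these solvents. The broad family becomes a tight, sharp group near the gradient's end. Wait at eighteen minutes and you may fragment nothing but background.

So begin by labelling every peak with its likely structure and with where it elutes, gradient or hold. Your dyes, on the gradient, get about 0.4 minutes either side to start with.

Here is the step to remember. For everything in the hold, start acquiring and matching two minutes before the gradient finishes, which is nine minutes here, and carry on past the original time. Look first between eleven and fourteen. Why keep the late end? Because some compounds won't move.

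Next, work out the masses. Call the number of hydrogens on oxygen, nitrogen or sulfur n. Your positive ion, [M+D]⁺, goes up by (n+1) times 1.00628, and your negative ion, [M−D]⁻, by (n−1) times 1.00628. Isolate about one m/z unit, and watch for carbon-13, just 0.0029 daltons below a single deuterium shift. Put those masses on an inclusion list, because you should expect about half your usual signal.

Then run standards both ways, with late surfactants among them. Plot deuterated time against ordinary time, and shrink your gradient and hold windows separately. Please don't skip that. The mechanism is unsettled, and our knowledge rests on one laboratory and one kind of column.

Last, prove each pair. Does the accurate mass fit? Do the homologues move together? Do the fragments correspond, remembering that they can collect deuterium in the collision cell? And if a detergent has vanished, look earlier in the full scans before you make the run longer.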